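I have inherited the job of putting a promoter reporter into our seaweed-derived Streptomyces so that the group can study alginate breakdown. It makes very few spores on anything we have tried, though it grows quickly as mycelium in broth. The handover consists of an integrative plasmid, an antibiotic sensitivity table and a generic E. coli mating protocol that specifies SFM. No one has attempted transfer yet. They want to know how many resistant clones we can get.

With spores so scarce, I will use young mycelium, homogenized and unheated, with 60 mM CaCl₂ in the plates. It is tempting to spend the week adjusting salts, but that probably buys only a fewfold. The agar could be the difference between plenty and none, and good growth on SFM would not reassure me.

So my first round needs casein starch agar as well. For one liter I will weigh out 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, and adjust to pH 7. There is little evidence on how general its advantage is, which is why SFM stays in.

Do I know that this organism restricts methylated DNA? I do not, so relying on ET12567/pUZ8002 could cost me a factor of ten or more. S17-1 goes on both media too, as do plasmid-free donor controls.

I will mate for 14–20 hours at 30 °C, overlay, and label the stack to be kept at least ten days. With all that calcium, real exconjugants might resemble creamy, glistening contaminants. I will streak those onto selection without added calcium or magnesium, then check by PCR that both junctions are present and the empty attachment site has disappeared.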